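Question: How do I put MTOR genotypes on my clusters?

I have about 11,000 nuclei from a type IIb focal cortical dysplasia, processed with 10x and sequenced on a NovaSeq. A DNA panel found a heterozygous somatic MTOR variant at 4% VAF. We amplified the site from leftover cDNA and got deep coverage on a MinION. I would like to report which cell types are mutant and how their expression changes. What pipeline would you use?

Best answer: A quick barcode join could show several times more mutant nuclei than your DNA allows, including some in lineages that lack the variant. Deep coverage and careful consensus calling do not guarantee otherwise, since reads can agree perfectly about a spurious molecule. Your best protection is already in the NovaSeq data.

1. Extract every barcode and UMI pair assigned to MTOR in nuclei that passed QC.

2. Filter the variant-spanning MinION reads twice. For permissive calls, require just the barcode. For strict calls, require the whole pair, accepting that you will lose real molecules Illumina missed.

3. Within each set, collapse reads by UMI with base-quality weighting, then call each nucleus, ideally with a Bayesian model. Even permissively, you may genotype only a fifth.

4. Compare each mutant fraction with 2 × 0.04 × mean(1 − 0.5^n), where n is the UMI count per genotyped nucleus. The 0.5^n term is the chance of missing a balanced mutant allele, so some reference-only nuclei are really mutant. Expect roughly 4% to 8%, allowing for tissue sampling and uneven capture.

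5. Look at presumed noncarriers such as endothelial cells, a control that fails if the mutation predates germ layer separation. If calls turn up in independently confirmed negative cells, or far exceed the expected fraction, demand more read and UMI support and rerun. Whether microglia are carriers in this disease is disputed between labs, so any that stay mutant in the strict set need a DNA check, preferably single-nucleus, before you filter them.

6. Report carrier cell types from the strict set alone, marking those with few genotypes as unresolved.

7. Inside those types only, test mutant against reference-only expression with the permissive set, which has more power. It still contains false calls, so verify that strict effects point the same way, and back up major findings with joint DNA and RNA profiling where feasible.

The evidence for this workflow is limited, with no universal cutoffs or known strict error rate. Show genotyped counts per cluster so readers can judge whether a clean lineage simply had few calls.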